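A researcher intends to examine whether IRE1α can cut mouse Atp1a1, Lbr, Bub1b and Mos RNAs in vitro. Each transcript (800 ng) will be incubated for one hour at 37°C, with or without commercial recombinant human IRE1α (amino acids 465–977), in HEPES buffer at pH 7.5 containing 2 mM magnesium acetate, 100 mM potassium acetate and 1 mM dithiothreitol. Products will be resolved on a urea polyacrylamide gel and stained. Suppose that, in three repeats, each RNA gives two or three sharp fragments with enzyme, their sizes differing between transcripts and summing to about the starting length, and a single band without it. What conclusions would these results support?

This type of assay was established with XBP1 RNA and its hairpins, and relies on the substrate presenting a suitable sequence in an accessible stem-loop. Longer transcripts can also form such structures in magnesium and potassium at 37°C. The enzyme fragment contains the kinase and RNase domains, which are highly conserved between human and mouse, so the species difference matters little.

The main concern is that the preparation might cut any long RNA, through a contaminating nuclease or indiscriminate activity. Such cutting would usually produce a smear or a dense ladder. Two or three sharp fragments adding up to the starting length instead indicate one or two strongly preferred sites, and the differing sizes show that position depends on the transcript. A contaminant would have to be unusually selective on all four RNAs, which is unlikely. Inhibition by 4µ8C would confirm the attribution. The intact controls exclude breakdown caused by the buffer or incubation.

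Naked RNA may also expose hairpins that are hidden by proteins or ribosomes in a cell. This could matter considerably for physiological targeting, but does not affect whether cleavage occurs in vitro.

The results would support the conclusion that IRE1α's cytosolic domain directly cleaves Atp1a1, Lbr, Bub1b and Mos RNAs at a few defined sites in vitro, without additional cellular factors. They would not establish preference over other transcripts, the exact recognition sequences or cleavage in vivo. Those would require comparison RNAs, site mapping with mutation, and cellular experiments, respectively.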